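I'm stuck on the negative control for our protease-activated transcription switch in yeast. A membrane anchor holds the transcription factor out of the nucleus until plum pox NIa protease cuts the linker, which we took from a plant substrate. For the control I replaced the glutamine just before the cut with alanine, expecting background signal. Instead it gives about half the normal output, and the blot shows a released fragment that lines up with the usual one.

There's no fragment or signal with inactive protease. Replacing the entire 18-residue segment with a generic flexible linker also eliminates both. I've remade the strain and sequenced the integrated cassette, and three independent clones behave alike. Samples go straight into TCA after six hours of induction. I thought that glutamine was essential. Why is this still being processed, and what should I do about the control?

The likeliest explanation is a second NIa site within those 18 residues, possibly created by your mutation, giving an indistinguishable fragment. Glutamine is strongly preferred but not essential. If P5 is valine, the cut may shift one residue upstream, using that valine as P4 and your alanine as P1'. Alternatively, the alanine site is cut slowly, and six hours of accumulation makes that look substantial.

1. If P5 is valine, change both P2 and P1 to alanine, and check that the fragment disappears, since resistance isn't guaranteed.
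2. Look for another glutamine, especially with valine at P4 or histidine at P2, and mutate it alongside the original. Loss of cleavage supports a separate site.
3. In parallel, disrupt the original site further by changing P4 and P2 and putting proline at P1'. If that suffices, shifted or residual cleavage is likelier.
4. Compare blots at one, two and six hours, because transcriptional output can saturate and exaggerate weak cleavage.

Meanwhile, use the generic linker and inactive protease as your negative controls. If the new mutants are still cut, map the released fragment's end by mass spectrometry.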